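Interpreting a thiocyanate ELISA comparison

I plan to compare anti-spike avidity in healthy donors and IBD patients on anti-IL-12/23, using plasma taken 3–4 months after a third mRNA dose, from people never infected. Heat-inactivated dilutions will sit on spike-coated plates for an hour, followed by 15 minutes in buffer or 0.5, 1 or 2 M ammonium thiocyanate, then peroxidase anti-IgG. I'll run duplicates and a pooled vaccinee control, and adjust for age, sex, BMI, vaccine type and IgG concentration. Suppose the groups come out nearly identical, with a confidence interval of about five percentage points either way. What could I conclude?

Thiocyanate elution was established with antigens such as rubella, to separate weakly binding early antibody from mature antibody. It assumes that the coated antigen survives the treatment and that the antibodies fall within the range that the chaotrope can discriminate.

Spike is a conformationally delicate trimer, so some lost signal could reflect altered epitopes. To conceal a real difference, however, that damage would have to dominate the readout. Fifteen minutes at 0.5 to 2 M is a fairly mild exposure, both groups meet the same antigen, and the lower concentrations provide a comparison with less risk of damage. Pretreating coated wells before adding plasma would check this, but there is little reason to expect it to erase a group effect.

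Boosted antibody is also highly mature, and may be almost fully retained at 0.5 M. A ceiling would matter if retention stayed near 100% even at 2 M. Appreciable elution is likely at that concentration, and the results themselves will show it, provided the dilutions read within the linear range.

Finally, avidity rises with time, so unequal sampling intervals could offset a difference. Here the window is only about a month wide, and the group means would probably differ by a week or two at most. Maturation is slow three months after a third dose, so the resulting shift is roughly a point or two at most, too small to hide a substantial deficit.

The supported conclusion is that patients on anti-IL-12/23 have anti-spike IgG avidity comparable to that of healthy donors at this time point, with adjusted mean differences greater than about five percentage points in the thiocyanate index being unlikely. This is an informative null result, consistent with preserved antibody maturation after three doses. It does not by itself establish equal neutralisation, equal protection or an equal pace of maturation after earlier doses.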